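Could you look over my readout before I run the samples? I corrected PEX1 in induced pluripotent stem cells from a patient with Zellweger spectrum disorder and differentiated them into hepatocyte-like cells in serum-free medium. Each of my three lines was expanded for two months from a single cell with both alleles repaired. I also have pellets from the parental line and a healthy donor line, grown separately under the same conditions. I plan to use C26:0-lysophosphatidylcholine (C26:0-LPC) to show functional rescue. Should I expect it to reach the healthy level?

Yes, expect it to approach the healthy level, and use it as planned.

This marker can mislead after liver-directed treatment of an animal, where it may stay high despite recovery of total hepatic C26:0. That liver contains uncorrected cells, holds previously made lipid and exchanges material with an uncorrected body. Your lines each descend from one fully repaired cell. Two months of growth has diluted away the original lipid, and there are no mutant cells to supply more.

Extract several independent differentiations per line with a deuterated C26:0-LPC internal standard. Run them in random order by LC-MS/MS, include a medium blank, and normalize to protein. Confirm that the lines differentiated comparably.

For each clone, calculate rescue as (parental − corrected) / (parental − healthy), with a confidence interval based on the independent differentiations. Provided the two controls separate clearly, a value near one supports functional repair. If a clone stays high, take that seriously and recheck its genotype, purity and peroxisomal protein import.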